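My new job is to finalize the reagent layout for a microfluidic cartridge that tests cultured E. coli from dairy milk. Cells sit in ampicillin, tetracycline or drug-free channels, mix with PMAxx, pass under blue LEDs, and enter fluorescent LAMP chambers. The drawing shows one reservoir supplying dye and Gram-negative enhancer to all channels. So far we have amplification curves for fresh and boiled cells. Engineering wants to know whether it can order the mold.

I can't approve that shared reservoir yet. Ampicillin followed by dye and enhancer can make resistant E. coli go dark, so we could report a useless drug as effective. Fresh and boiled cells would never show this. Tetracycline pulls the other way, since susceptible cells may keep amplifying unless enhancer is present. I'll request separate feeds.

To choose their contents, I'll run known resistant and susceptible strains, exposed and unexposed, with no dye, 25 µM PMAxx, or dye plus 1× enhancer. My starting point is about 10^7 CFU/mL in 16 µg/mL ampicillin or 8 µg/mL tetracycline for 30 minutes at 37°C. Staining gets 10 dark minutes and 10 chilled, illuminated minutes. Boiled and no-template controls stay.

Each drug gets whichever mixture leaves exposed resistant cells near the live signal and turns susceptible cells negative. I expect enhancer only in the tetracycline feed.

We also need lanes for both exposed control strains, with either failure triggering "indeterminate" and a repeat. Support for this chemistry is slim, so I'll validate cartridge calls against broth microdilution before we rely on them.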